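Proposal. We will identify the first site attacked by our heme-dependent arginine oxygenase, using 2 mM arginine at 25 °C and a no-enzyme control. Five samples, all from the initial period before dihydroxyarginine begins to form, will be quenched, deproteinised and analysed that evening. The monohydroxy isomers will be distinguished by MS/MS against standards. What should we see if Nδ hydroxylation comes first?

Review. Reading a pathway from held samples can be risky, because a late product may decompose into something resembling an early one. Nδ,Nω-dihydroxyarginine probably does this without enzyme, yielding monohydroxyarginine that can pass for an intermediate. Where it is present, the protein-free sample should be aged and remeasured before any order is assigned.

Breakdown can only follow formation, though, and your sampling ends before that product arises. With the enzyme removed, the vials hold no dihydroxyarginine to revert during the afternoon. The isomers found above the control can therefore be read as direct products.

If your hypothesis is right, expect Nδ-hydroxyarginine to rise across the five samples, with little or no Nω isomer. A rising Nω signal in this window would indicate direct attack there too. I recommend proceeding as written.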